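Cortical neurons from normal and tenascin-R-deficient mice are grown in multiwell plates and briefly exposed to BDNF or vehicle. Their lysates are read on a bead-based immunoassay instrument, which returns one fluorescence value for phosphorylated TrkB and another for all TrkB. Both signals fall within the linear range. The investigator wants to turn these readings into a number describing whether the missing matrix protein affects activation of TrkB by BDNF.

Start with where the signal originates. Let the neurons contain T receptors per unit of protein, with a fraction f on the surface before treatment. BDNF can reach S = fT of them. If each accessible receptor acquires an average phosphorylation a, the induced signal is P = aS.

Lysis mixes all compartments, so the instrument's ratio is

R = P/T = a × f.

The ratio thus blends responsiveness with location. Matrix loss can alter f without altering T. If f were halved and a doubled, both bead readings would stay the same. Separating the two requires an independent measurement of S, after which

a = R/f = R × T/S.

Dividing each quantity by its wild-type value cancels the unknown detection constants. This leads directly to the procedure.

1. Add wells for surface labeling to every neuronal preparation. Leave them without BDNF, because S means the starting pool and stimulation can cause internalization.
2. Obtain R from the beads as phospho/total with BDNF minus phospho/total with vehicle.
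3. Tag the extra wells with cell-impermeant biotin, quench, lyse, and recover tagged proteins on streptavidin.
4. Obtain S as recovered TrkB over a surface reference, and T from the input. Verify that the reference is stable, that recovery requires biotin, and that cytosolic proteins stay behind.
5. Scale R, S and T to wild type from the same preparation, solve for a, and then average across preparations.
6. Publish R and S along with a, since overall and per-surface phosphorylation answer different questions.

The derivation also shows its limits. Equal f makes the adjustment unnecessary, and activation inside the cell would invalidate P = aS. That proportionality is an assumption with sparse experimental support, so treat a as an index and establish any TrkB shift by measurement. Because a also absorbs coreceptor effects, probe for those proteins in the recovered fraction. Test causation by restoring tenascin-R, and measure downstream signaling separately, since a need not predict it.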